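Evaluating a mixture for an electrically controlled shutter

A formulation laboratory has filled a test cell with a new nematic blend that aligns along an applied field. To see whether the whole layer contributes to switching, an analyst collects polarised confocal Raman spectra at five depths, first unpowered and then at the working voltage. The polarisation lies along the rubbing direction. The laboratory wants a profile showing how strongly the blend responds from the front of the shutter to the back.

A trustworthy profile needs an internal reference. As the blend switches, its refractive index changes, displacing and deforming the focal volume by different amounts at different depths. Plain off/on peak ratios can therefore slope across a layer that responds evenly.

Find a band of the blend itself that ignores polarisation. In 5CB, 625 cm⁻¹ serves this purpose, but a new material needs its own check. Rotate the laser polarisation on a uniformly aligned, untwisted sample, and choose a band N that holds steady while an orientation-sensitive band S oscillates.

Divide S by N in every spectrum, and plot R = (S_off/N_off)/(S_on/N_on) against depth, with error bars that carry the noise of both bands. Only variation that persists in R is evidence of uneven switching. Plot N_off/N_on as well, since this is the optical factor multiplying the raw ratio. Experience with the correction rests on one material and cell design, so its size must be measured in the shutter itself.

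If no band passes the check, report that the raw profile cannot establish uneven reorientation.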